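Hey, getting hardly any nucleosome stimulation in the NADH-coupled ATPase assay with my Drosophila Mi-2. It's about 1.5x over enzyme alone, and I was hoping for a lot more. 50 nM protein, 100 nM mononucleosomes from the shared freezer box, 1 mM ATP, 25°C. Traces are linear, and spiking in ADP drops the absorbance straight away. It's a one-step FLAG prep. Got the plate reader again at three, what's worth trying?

I'd suspect the shared nucleosomes first, then contaminating ATPase from the one-step prep inflating your baseline. The ADP spike shows the coupling system is fine.

- Before three, run the nucleosomes on a 5% native gel and borrow a trusted batch, ideally with linker DNA. Mi-2 responds poorly to free DNA, so disassembled stock would explain this.
- On the plate, titrate both batches from 0 to about 500 nM, since 100 nM may be subsaturating. Keep salt near 50 mM, including carryover.
- Subtract buffer-only and nucleosome-only slopes, because NADH drift compresses the ratio.

If the basal rate stays high and neither batch helps, test a mock prep or ATPase-dead mutant. Activity there calls for a gel filtration step or Mg-ATP and high-salt washes on the FLAG beads.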